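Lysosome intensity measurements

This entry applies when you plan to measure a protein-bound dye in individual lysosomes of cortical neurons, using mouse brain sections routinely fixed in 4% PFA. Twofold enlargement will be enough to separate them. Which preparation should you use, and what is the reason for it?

1. Anchor lightly (0.033 mg/ml acryloyl-X, 1 hour) and follow the complete 2.7 M acrylamide, 0.2 M acrylate recipe. It doubles brain sections in water without visible cracks, making the usual protease or hot SDS unnecessary.
2. Image a spare before and after, because results differ between labs. In another recipe, unsoftened brain typically cracks or deforms, and nobody knows why they differ.
3. If the spare is intact and evenly doubled, with measurable lysosomes, skip softening. This might also preserve dye, which is unproven, but proceed regardless.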